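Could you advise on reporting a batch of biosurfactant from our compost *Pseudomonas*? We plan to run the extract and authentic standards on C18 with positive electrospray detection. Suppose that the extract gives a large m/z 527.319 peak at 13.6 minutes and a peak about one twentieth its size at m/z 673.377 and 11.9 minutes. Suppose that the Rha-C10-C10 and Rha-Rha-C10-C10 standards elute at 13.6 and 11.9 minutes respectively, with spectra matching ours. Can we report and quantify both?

You can, and routine calibration is all you need.

I would question a small di-rhamnolipid signal if it lay entirely within the peak of the mono-rhamnolipid with the same chains. Extracts of an Arctic *Pseudomonas* give such signals, while the material isolated from those peaks shows only mono-rhamnolipid by NMR. Your 673 peak, however, elutes 1.7 minutes ahead of the mono-rhamnolipid and matches its own standard. The column has separated the two compounds before either reaches the source, so the low intensity is no reason to doubt it.

1. Assign the 11.9-minute peak to Rha-Rha-C10-C10 and the 13.6-minute peak to Rha-C10-C10.
2. Prepare a calibration series for each standard, since their electrospray responses may differ.
3. Run your usual blank, and dilute the extract as needed to bring each compound within its calibrated range.
4. Integrate each sodium adduct at its own retention time and convert the area to concentration, allowing for dilution.

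Report both compounds in the batch record with their measured concentrations.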